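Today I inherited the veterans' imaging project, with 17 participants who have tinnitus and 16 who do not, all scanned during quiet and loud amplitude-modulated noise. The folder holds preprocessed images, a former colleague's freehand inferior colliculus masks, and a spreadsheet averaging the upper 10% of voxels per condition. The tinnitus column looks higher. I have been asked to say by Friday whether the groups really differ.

I could test the spreadsheet in a minute, but every entry depends on one person's borders. Can I assume their influence cancels? No, borders can matter more in patients, and an excess like this can be gone once a template and constant voxels are used. With so few voxels averaged, a vessel at the edge might be enough, though that explanation is a guess.

I therefore need an atlas mask, plus fresh blinded drawings if my colleague knew the groups. I'll write down my primary analysis first. Changing everything together would hide the source, so I'll replace just the border, my leading suspect. Next I'll replace per-condition ranking with a single omnibus F ranking in both masks, then add unselected averages.

Each time I'll compute 100 × mean coefficient / mean baseline in those voxels and record group means, difference and interval, with the same veterans and model. I'll also compare freehand-minus-atlas scores across groups. Any mismatch sends me to volumes, registration, temporal signal-to-noise and voxel positions.

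Too little is known to treat the atlas as truth. Friday's answer is firm only if both borders give much the same difference.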